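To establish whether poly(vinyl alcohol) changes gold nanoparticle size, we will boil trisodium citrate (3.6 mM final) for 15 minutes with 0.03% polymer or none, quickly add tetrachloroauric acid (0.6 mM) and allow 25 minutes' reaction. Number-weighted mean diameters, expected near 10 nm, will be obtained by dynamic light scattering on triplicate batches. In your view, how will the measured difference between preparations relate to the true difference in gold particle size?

Let's follow a gold particle through the preparation. It nucleates in hot citrate and grows as the gold salt is reduced. Without polymer, it ends up with a thin citrate coat. With poly(vinyl alcohol), it also meets chains that adsorb and may alter its growth. Those chains stay attached through cooling and transfer to the cuvette, with loops and tails extending into the water. When we measure it, it is dragging that hydrated coat along, and light scattering converts its slower diffusion into a larger diameter.

Do we have enough polymer for this to matter? Our 0.6 mM gold is about 0.12 g/L, which at 10 nm gives roughly 4 square metres of surface per litre. We supply 0.3 g/L of polymer, or about 80 mg per square metre, when a few would cover it. The layer will probably be a few nanometres thick or more, depending on molecular weight. Even 2 nm adds 4 nm to the diameter, or 40%, which could easily exceed the real change. Number weighting cannot remove it, because that calculation starts from the same hydrodynamic sizes.

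We might also wonder whether free polymer slows the particle by thickening the liquid. At 0.03%, viscosity should rise by only a few percent at most, giving a few tenths of a nanometre. That is minor beside the coat.

So we should expect the measured difference, polymer minus control, to be more positive than the true gold difference by roughly twice the layer thickness. Unchanged cores would look larger, and smaller cores could look unchanged or even larger. To answer our question, we should size the cores by transmission electron microscopy or small-angle X-ray scattering. Adding polymer to finished citrate particles and repeating the light scattering would give us a useful estimate of the coat's contribution.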